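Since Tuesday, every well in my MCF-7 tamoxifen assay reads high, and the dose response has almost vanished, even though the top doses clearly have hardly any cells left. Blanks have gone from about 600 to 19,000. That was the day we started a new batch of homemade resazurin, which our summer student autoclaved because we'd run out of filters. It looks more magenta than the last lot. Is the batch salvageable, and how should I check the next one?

No, throw it out. Autoclaving has almost certainly converted much of the blue resazurin to pink, fluorescent resorufin, the product your cells are meant to make. That explains the colour, the blanks and the flattened curve. Filtering won't reverse it, and blank subtraction can't restore the lost range, so repeat the plates run since Tuesday.

Dissolve fresh resazurin sodium salt at 0.15 mg/mL in PBS without heating, pass it through a 0.2 µm filter and protect it from light. Keep a few weeks' supply at 4°C and freeze the rest in aliquots at −20°C. If filters haven't arrived, make it fresh in sterile PBS and use it that day, which is fine for a short endpoint read.

The new stock should look deep blue to blue-violet. Add 20 µL per 100 µL to cell-free medium and to a twofold MCF-7 dilution series, alongside the old lot if any remains. Incubate for your usual time and read at about 560 nm excitation and 590 nm emission, with the gain unchanged. You want blanks near 600 and a linear response covering your vehicle wells. If blanks stay high, compare dye in PBS with dye in medium to distinguish bad powder from a medium problem such as contamination.

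Any affected plates you still have may be worth fixing and staining with crystal violet to recover the dose response.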